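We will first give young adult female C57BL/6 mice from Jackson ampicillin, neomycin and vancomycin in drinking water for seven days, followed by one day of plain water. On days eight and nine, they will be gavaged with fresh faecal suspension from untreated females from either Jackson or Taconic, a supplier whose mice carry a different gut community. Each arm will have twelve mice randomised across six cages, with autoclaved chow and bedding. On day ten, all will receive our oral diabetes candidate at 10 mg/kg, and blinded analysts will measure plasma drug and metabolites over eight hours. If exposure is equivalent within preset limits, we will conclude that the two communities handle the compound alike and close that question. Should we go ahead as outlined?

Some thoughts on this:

By day ten, will these mice actually carry two different, working communities? Faecal transfer after antibiotics normally stands in for the donor's gut once the organisms have had weeks to settle. Here the drug comes about one day after the second gavage. Fast growers can fill an emptied gut in that time, but slower anaerobes and the food chains between species take longer. Both arms could be dominated by similar early colonisers, with enzyme activities unlike those of either donor.

Does one day of plain water clear the antibiotics? Oral vancomycin and neomycin are barely absorbed and reach high concentrations in the gut, while antibiotic treatment enlarges the caecum and slows transit. Enough could remain to inhibit the first inoculum and perhaps the second. That would strip sensitive organisms from both suspensions, again making the arms more alike.

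Could the host's response catch up in time? Gut bacteria also influence exposure through bile acids, intestinal transporters and liver enzymes. Those changes must follow colonisation, so both groups may still have the physiology of antibiotic-treated mice. Segmented filamentous bacteria, a classic difference between Taconic and Jackson animals, need roughly a week or two to exert their full intestinal effects.

Is cage sharing a problem? Cagemates exchange microbes, but six randomised cages per arm provide real replication, and poor precision would make equivalence harder to show. My concern is that the timing pushes the true difference towards zero. Blinding and preset limits cannot protect against that, so a convincing equivalence result could close the question wrongly.

I would not proceed on this schedule, since I judge the risk of false equivalence to be high, although I cannot say whether this compound is sensitive to the microbiota. Lengthen the timeline to allow about three days of washout and three weeks after transfer. Then dose only once faecal bacterial load and composition show that each arm resembles its own donors and differs from the other.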